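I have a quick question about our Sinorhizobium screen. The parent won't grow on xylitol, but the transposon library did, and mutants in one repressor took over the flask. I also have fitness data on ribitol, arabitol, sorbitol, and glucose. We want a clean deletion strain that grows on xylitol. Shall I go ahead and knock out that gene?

Yes, but simultaneously build a second repressor deletion and the double. Among nongrowing mutants, even a poor grower takes over, and single insertions never test combinations.

Choose the partner from regulators with xylitol fitness above 1 and t-scores above 4. Favor one that scores strongly on another polyol, stays neutral on glucose, and neighbors complementary catabolic genes. It may be needed even if deleting it alone does nothing.

Evidence for this is limited, so compare all three with the parent in replicated growth curves, keeping a single if it matches the double.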